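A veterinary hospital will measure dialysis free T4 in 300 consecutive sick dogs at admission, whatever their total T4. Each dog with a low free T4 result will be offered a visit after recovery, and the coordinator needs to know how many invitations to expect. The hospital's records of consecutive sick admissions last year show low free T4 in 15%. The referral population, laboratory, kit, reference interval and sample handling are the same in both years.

Most people would multiply 300 by 0.15 and expect 45 invitations. Following how the results arise shows whether that is justified.

1. Divide sick dogs into two groups. A fraction t has low total T4, and the remaining 1 − t does not.

2. Let a be the chance of low free T4 in the first group and b the chance in the second. The overall fraction with low free T4 is f = ta + (1 − t)b.

3. Illness seldom lowers free T4 while leaving total T4 normal. Thus b is close to zero, and a is approximately f/t. If high results are rare, the normal proportion in the first group is about 1 − f/t.

4. Suppose a fraction s of the new dogs has low total T4. Their expected fraction with low free T4 is sa + (1 − s)b. Enrolling only dogs with low total T4 would make s equal to 1, raising the rate to about f/t. That is when a pooled figure misleads.

5. Here, dogs enter whatever their total T4, from the same population as before, so s is expected to equal t. Case mix and measurement conditions are unchanged, so a and b also carry over. The expression in step 4 reduces to f.

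6. The expected count is therefore 300 × 0.15 = 45.

7. The binomial standard deviation is √(300 × 0.15 × 0.85), or about 6. Two standard deviations either side gives roughly 33 to 57, with some further uncertainty because last year's rate is itself an estimate.

The coordinator should go ahead with 45 and leave some spare capacity. Findings differ between laboratories, so anyone repeating this calculation elsewhere should check their own laboratory's rate. This hospital already has the figure that matches its question.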